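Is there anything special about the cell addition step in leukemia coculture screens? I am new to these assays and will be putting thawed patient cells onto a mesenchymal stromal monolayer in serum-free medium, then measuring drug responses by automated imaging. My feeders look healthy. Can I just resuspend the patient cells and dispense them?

Suspend them in stroma-conditioned medium. In fresh medium, leukemia cells can detach even healthy feeders, forming clumps that ruin image counts.

Rinse a separate, roughly 70% confluent stromal dish with PBS and incubate it in your serum-free medium for three days. Centrifuge that medium and use the supernatant immediately, undiluted. Leave each well's medium in place and gently add half that volume of cell suspension, giving one third conditioned medium.

This reduces detachment without evidently altering drug responses. Evidence is limited, so compare both media yourself and keep inspecting the monolayers.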